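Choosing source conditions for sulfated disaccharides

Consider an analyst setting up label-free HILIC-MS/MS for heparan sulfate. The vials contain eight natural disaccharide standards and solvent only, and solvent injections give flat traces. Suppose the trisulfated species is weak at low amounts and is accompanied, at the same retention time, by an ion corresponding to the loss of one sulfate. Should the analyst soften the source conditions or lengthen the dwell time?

When such assays include a structural-analogue internal standard, ΔUA,2S-GlcNAc,6S can become unmeasurable before even the trisulfated species. Background from that standard is the likely reason, so a solvent blank is compared with a standard-only blank before fragility is blamed.

These vials contain no internal standard, and the flat solvent traces argue against contamination. The ordinary reading therefore applies: the co-eluting ion points to sulfate loss in the source. A longer dwell time would not preserve the intact ion. The analyst should soften the source conditions and reinject the low standard.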